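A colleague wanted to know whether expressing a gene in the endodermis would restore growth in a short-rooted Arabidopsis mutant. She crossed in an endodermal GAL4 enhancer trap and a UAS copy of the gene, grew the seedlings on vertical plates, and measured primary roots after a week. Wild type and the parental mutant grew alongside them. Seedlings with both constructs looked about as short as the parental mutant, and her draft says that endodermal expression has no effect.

The draft can say only that normal length was not restored. An enhancer trap can damage the gene it lands in, and this one might stunt mutant roots further while leaving otherwise normal plants healthy. Substantial rescue could be cancelling that extra stunting.

She should check the insertion site and grow mutants carrying the same trap, at the same copy number, without the UAS gene. Subtracting their mean root length from that of mutants with both constructs estimates rescue. That difference and its confidence interval should decide her conclusion.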